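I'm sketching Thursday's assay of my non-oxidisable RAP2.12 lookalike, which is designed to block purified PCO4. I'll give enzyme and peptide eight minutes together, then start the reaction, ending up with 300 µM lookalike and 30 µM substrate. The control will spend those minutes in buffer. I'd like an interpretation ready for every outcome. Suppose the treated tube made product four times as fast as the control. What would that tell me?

I couldn't call it an activator yet. Severalfold gains are what PCO4 gives after waiting with such mimics, whereas adding mimic and substrate together gives little or none. Order probably accounts for that, but it isn't settled. My control waits too, so it can't separate stimulation from preservation of activity.

Beating that control and freshly diluted enzyme, with and without peptide, would suggest true activation. Merely approaching fresh enzyme while my control sinks would fit protection. On Thursday I'll run both orders, each against its own vehicle, alongside those fresh samples.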